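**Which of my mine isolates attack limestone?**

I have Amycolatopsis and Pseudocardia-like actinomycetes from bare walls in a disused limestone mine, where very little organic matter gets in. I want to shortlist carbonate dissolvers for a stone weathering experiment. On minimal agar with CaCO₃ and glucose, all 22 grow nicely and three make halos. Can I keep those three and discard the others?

**Best answer**

A shortlist drawn up now could exclude capable dissolvers, because all nineteen negatives were fed glucose. In cave Streptomyces, sugar can hide most dissolvers on minimal agar, although it encourages halos on dilute nutrient agar. Whether your organisms respond likewise is uncertain, but their carbon-poor habitat makes it worth checking.

Retest everything on minimal agar with the sugar left out. One litre takes 10 g agar, 2 g CaCO₃, 0.5 g each of L-asparagine and K₂HPO₄, 0.2 g MgSO₄·7H₂O and 0.01 g FeSO₄·7H₂O. Pour a matching batch with 5 g/l glucose to catch any that depend on it. Spot all 22 on both, include uninoculated plates, and allow four weeks at 28°C. Assess growth apart from clearing, so that failure to grow is recognisable.

If more isolates clear exclusively without sugar than exclusively with it, that points to suppression in your collection too. Shortlist anything positive on either plate, accepting that some dissolvers may still escape detection. Record the rest as showing no detectable dissolution on these two asparagine media.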